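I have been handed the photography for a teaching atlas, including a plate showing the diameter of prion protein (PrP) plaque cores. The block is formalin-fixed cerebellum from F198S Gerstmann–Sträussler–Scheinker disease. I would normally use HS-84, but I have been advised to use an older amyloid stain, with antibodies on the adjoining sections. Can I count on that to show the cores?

Yes, provided the stain is thioflavin S, which lights the cores in exactly this material. HS-84 and pFTAA leave them unlit and label a rim, so my usual method would put the caption's arrow on the wrong structure. Amyloid-β (Aβ) is the likeliest source of that rim signal, although diffuse PrP lies there as well. Finding no tau would not entitle me to caption it as PrP.

Getting the diameter right takes more care, because thioflavin S also binds Aβ and can make core and rim look continuous. That is why I need the antibodies.

I will cut three consecutive 8 µm sections and give the middle one thioflavin S. The first gets 88% formic acid for 15 minutes at room temperature, followed by the mid-region PrP antibody 3F4 at 1:500. It will confirm each core, but its outline includes diffuse deposits and is too large to measure from. The third gets NAB228 at 1:200 to locate Aβ.

I will draw the diameter across the confirmed thioflavin S core and annotate the rim on its own.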